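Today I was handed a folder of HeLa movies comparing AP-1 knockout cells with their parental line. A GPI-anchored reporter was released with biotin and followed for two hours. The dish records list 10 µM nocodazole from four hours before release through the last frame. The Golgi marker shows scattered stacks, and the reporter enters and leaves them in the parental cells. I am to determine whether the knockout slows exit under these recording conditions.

I would distrust a decay curve if microtubule-dependent tubules could drain unsorted cargo and conceal the loss of AP-1. That requires intact microtubules, and these dishes were in nocodazole throughout, so the ordinary analysis answers the question. I will mask all stacks, check that arrival is comparable, and fit each decline from its peak with F(t) = A·exp(−t/τ) + C. Then I will compare τ between the lines across independent experiments. I can take the resulting ratio at face value as the knockout's effect on exit under these conditions.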